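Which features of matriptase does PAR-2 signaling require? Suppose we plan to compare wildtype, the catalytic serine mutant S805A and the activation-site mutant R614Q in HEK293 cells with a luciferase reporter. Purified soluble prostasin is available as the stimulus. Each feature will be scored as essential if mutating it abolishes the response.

Light output depends on both the enzyme and its stimulus. A wildtype response validates the stimulus only for cleavable matriptase. R614Q retains its catalytic residues, so silence need not mean inactivity. Indeed, in HEK293 cells it fails with soluble prostasin yet signals with coexpressed active, membrane-anchored prostasin and HAI-1.

It follows that the map needs cotransfection. In 24-well format, combine prostasin, matriptase, HAI-1 and PAR-2 plasmids (100 ng each) with serum response element firefly (50 ng) and Renilla (20 ng) reporters. Score the cleavage requirement there, against S805A, inactive S238A prostasin and either protease alone.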